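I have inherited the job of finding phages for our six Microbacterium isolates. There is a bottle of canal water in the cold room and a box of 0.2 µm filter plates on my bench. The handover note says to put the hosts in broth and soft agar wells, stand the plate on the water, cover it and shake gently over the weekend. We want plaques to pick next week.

I need to decide what "cover" means. A loose lid appeals for aerobes, but the canal water won't reliably keep those wells full. I could get depressed broth titres and empty agar results. Phages get in without evaporation, and aerobes can enrich them with restricted air, so I'll stick adhesive PCR film tightly to every rim, unvented, without pushing on the membranes. I'll note volumes on Friday and Monday and distrust negatives from shrunken wells. These isolates are untested under film, so poor growth would send me to a known-phage control.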